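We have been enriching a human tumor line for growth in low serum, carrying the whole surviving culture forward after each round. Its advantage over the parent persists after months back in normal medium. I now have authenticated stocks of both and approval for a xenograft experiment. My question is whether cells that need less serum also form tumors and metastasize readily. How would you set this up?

Most people would begin by injecting both lines and comparing growth curves. That measures what each culture does as a whole. Yours may retain many parental-like cells despite its lasting advantage, and if the mouse favors them, you would credit their tumors to the selected cells. Build the experiment around comparing composition before and after growth in the animal.

Start by finding a heritable label. Run both cultures through DNA-content flow cytometry and copy-number analysis, sorting separate peaks before profiling so that they are not averaged. Barcoded, characterized clones are a fallback if you find no natural difference.

Next, count each population in the suspension that actually fills the syringes. Divide each G1 position by that of diploid human lymphocytes to get its DNA index, disregarding shifts inside the roughly 2–4% coefficient of variation. Parental G2/M cells can mimic near-tetraploid G1 cells, so reject doublets and seek a further G2/M peak at twice that intensity.

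At harvest, leave tissue unfixed from each tumor, recurrence and metastasis you can reach. After freezing a piece for DNA, mince what remains in 0.1 M citric acid containing 0.5% Tween-20, strain through 50 µm mesh, and stain the nuclei with DAPI.

Now make the essential comparison. Discard the mouse stromal signal below the human lymphocyte peak, work out each population's proportion of human tumor nuclei, and see how far it has moved from the syringe sample. Back this up with a second marker, as DNA content can drift. For example, an amplification confined to parental-like cells points to their outgrowth if it appears in the tumors.

Draw conclusions about growth and spread only for populations you retrieve. Should the selected cells dwindle, you will know that they fared poorly in that mixture and host. They might still form tumors unaccompanied, which you can test by purifying them, rechecking low-serum growth, and giving them their own group.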